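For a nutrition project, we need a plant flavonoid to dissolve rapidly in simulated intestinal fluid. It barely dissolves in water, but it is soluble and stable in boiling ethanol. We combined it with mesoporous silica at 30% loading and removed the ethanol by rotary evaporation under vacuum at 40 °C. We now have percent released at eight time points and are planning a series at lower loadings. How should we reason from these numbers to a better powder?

Each reading adds fast release from adsorbed, amorphous flavonoid to slow release from any crystals. Their proportions are probably decided during evaporation, when adsorption competes with crystallization. Higher solubility gives adsorption longer, and heat generally raises solubility. A boiling liquid's temperature, however, is set by pressure, so your vacuum kept the ethanol cool.

It follows that temperature should be settled ahead of the loading series. It may also outweigh a change of solvent.

Repeat the 30% batch in a vented flask at roughly 50 rpm, boiling the ethanol at atmospheric pressure, about 78 °C. Once the liquid disappears, apply less than 10 mbar for half an hour, then measure leftover ethanol.

This reasoning is borrowed from fenofibrate, where cool vacuum evaporation leaves crystals and slows release, and it is unproven for flavonoids. Test both powders for two hours under non-sink conditions. With D as the mean squared gap in percent released, f2 = 50 log10[100/√(1 + D)] falls below 50 when the curves differ. Look for crystals in fresh and stored portions by diffraction and calorimetry.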